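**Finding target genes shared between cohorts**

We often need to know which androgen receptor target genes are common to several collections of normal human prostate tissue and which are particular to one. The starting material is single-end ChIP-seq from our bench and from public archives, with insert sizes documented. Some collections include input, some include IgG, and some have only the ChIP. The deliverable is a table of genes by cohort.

1. Begin by calling every sample in MACS2 without a control, using `-q 0.05 -g 2.7e9 --nomodel` and `--extsize` fixed at its documented insert size. Uniform handling keeps processing differences from resembling biology.
2. Repeat with each available control, and blacklist-filter everything. An input that understates background can yield several times more peaks, producing false cohort-specific genes.
3. Inspect gained, lost, and shared peaks separately, because pooled checks hide weak calls. Real sites should stand above adjacent ChIP coverage and contain androgen response elements more often than matched random regions.
4. Where gains mostly fail inspection, stay with the no-control calls and exclude obvious control pileups from all cohorts. Where a control improves the calls, keep that version for work within the cohort, since the comparison needs equal treatment.
5. Try `-q 0.01` and `-g 2.45e9` to reveal genes resting on marginal peaks.
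6. Confirm KLK3 before assigning genes, and attach all run counts. Support for this approach is limited, so readers need to see its effect. Amplified tumor genomes still require good input.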